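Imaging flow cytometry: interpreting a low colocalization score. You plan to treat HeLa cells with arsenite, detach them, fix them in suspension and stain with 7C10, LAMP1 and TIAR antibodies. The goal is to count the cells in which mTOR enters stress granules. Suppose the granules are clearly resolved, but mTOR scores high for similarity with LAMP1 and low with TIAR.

What to suspect: The score may reflect your antibody. On paraformaldehyde-fixed coverslips of arsenite-stressed HeLa cells, 7C10 labels late endosomes and lysosomes, and a different mTOR antibody labels stress granules. Collecting more events or moving gates will not reveal protein that was never stained. The difference is known for that one pair on coverslips, so check it in your suspension preparation.

What to do:

1. Obtain an antibody reported to detect mTOR in granules. Santa Cruz sc-1549-R is a likely candidate.
2. Split one stressed, fixed sample into two tubes, one per mTOR antibody. Both are rabbit, so an ordinary secondary would merge their signals in a shared tube.
3. Include LAMP1 and TIAR in each tube, and compare both scores between tubes.
4. Stain sister coverslips as a reference, using overnight serum starvation, one hour of 500 µM sodium arsenite, 4% paraformaldehyde and 0.2% Triton X-100.

What to report: If only the added antibody overlaps TIAR, give the granule count under that antibody's name, and use 7C10 for the lysosomal score.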